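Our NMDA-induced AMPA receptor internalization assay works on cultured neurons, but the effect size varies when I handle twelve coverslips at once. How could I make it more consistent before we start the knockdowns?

The likeliest cause is timing. With a stimulus of only a few minutes, and receptors recycling soon afterwards, a minute's lag across twelve coverslips matters. I'd run three batches of four, each with its own vehicle control, and stagger coverslips by 30 to 60 seconds, keeping that interval through labelling, NMDA, chase and fixation. Move them between prefilled wells rather than aspirating, which also prevents drying.

Next comes temperature, because endocytosis slows sharply as plates cool. Work on a 37°C block with prewarmed solutions, and use HEPES buffer outside the incubator so the pH holds. Make one NMDA mix for the day from a single-use aliquot, keeping magnesium and glycine constant. If you're antibody feeding, a typical schedule is 10 to 15 minutes of labelling, 20 to 50 µM NMDA for 3 minutes, a rinse, and a 10 minute chase in conditioned medium. Beaded dendrites mean you should lower the dose.

The cultures and staining are the other suspects. Keep density and age consistent, within a day or two, and avoid edge wells that evaporate. Include a coverslip fixed straight after labelling to check that your acid strip or surface block is complete, and one with 50 µM D-AP5 to confirm specificity. Image blind with fixed settings, and report internalized over total labelled receptor, normalized to that batch's vehicle.

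To find the source quickly, run six vehicle and six NMDA coverslips from one culture your usual way, alternating them and noting the order. A trend with order points to timing or cooling, while random scatter suggests staining or coverslip health. If they agree but the effect changes between weeks, look at the cultures. If it stays noisy, surface biotinylation averages over many more cells.

For the knockdowns, put control and knockdown in every batch, and use at least three or four independent cultures as your replicates. Sparse transfection is especially useful, because untransfected neighbours give you a control with identical handling.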